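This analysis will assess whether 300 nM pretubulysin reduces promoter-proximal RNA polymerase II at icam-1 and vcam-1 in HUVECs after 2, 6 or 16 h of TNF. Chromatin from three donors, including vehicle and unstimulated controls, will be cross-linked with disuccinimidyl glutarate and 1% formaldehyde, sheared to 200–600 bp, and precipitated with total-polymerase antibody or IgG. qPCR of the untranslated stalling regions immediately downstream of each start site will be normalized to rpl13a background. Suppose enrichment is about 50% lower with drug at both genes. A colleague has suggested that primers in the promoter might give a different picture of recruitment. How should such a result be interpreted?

The result will be read as roughly half as much promoter-proximal polymerase II at icam-1 and vcam-1 in pretubulysin-treated cells, at the times when the decrease occurs. Moving the primers into the core promoter is unlikely to change that conclusion.

The reason is the resolution of the assay. Polymerase typically pauses about 20–60 bp downstream of the start site, whereas the chromatin fragments are 200–600 bp long. Amplicons just upstream and just downstream of the start site therefore sample largely the same fragments, and both report initiating and paused polymerase together. Absolute enrichment might differ somewhat, but drug and vehicle samples are measured with the same primers, so their ratio should be similar. Primers far enough upstream to sample different fragments would mainly lose the polymerase signal. The stalling-region primers will be retained.

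At each time, the normalized drug value will be compared with TNF plus vehicle from the same donor, and all three donor ratios will be shown. Enrichment above IgG will establish a specific signal, and the unstimulated samples will show how much of the TNF-induced rise the drug prevents. A decrease at 2 h will indicate an early effect, while one confined to 6 or 16 h will indicate poorer maintenance of occupancy.

A consistent decrease will be reported as approximately 50% lower promoter-proximal occupancy, consistent with reduced polymerase recruitment to both genes.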